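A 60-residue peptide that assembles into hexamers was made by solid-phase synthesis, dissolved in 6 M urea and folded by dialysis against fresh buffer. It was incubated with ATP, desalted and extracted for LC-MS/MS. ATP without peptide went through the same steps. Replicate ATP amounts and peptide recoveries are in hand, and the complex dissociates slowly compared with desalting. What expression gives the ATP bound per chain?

Solid-phase synthesis means that these chains have never been inside a cell, which settles one term in the derivation.

Let S be the moles of ATP in the extract and P the moles of recovered chains. ATP can reach the extract by binding during incubation, by slipping through the column unbound, or by arriving with the starting material. Therefore:

S = nP + C + bP.

Here n is newly bound ATP per chain, C is free ATP carryover, and b is ATP per chain before incubation. The peptide-free sample measures C, so subtracting it gives (S − C)/P = n + b.

For a protein harvested from cells, b needs its own measurement on untreated protein, because host nucleotide can persist through urea and dialysis. This peptide had no host and first met ATP in the assay. Thus b = 0, and the ordinary blank subtraction is correct:

n = (S − C)/P.

Evaluate this for each replicate with its own recovery, and report the mean and uncertainty. The result is formally a lower bound, although slow dissociation keeps the loss small.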